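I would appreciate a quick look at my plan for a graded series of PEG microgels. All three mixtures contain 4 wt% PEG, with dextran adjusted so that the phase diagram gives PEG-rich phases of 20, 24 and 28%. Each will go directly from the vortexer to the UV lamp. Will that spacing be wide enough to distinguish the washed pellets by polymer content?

Expect three similar pellets, because all contain 4% PEG. With immediate curing, polymer content tracks the whole mixture's PEG level, probably because agitation partly erases the equilibrium difference between phases.

Switch to 2.3, 4.0 and 5.2% PEG, keeping each mixture clearly biphasic and mostly dextran-rich phase. Keep the delay brief and fixed, as long pauses enrich the pellets. Run thermogravimetry on swollen, equally packed samples, then choose recipes from a linear fit against PEG with a free intercept. For stiffness, account for phase volume ratio too.

Support is limited, so retain two original recipes to check that they agree.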